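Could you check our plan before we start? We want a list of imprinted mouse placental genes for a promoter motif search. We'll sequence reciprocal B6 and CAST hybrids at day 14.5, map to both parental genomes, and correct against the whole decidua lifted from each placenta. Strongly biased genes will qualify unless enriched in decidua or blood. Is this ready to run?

Mapping bias is the usual objection, but using both genomes and both cross directions covers that.

My concern is that you infer a transcript's source from the piece it arrives in. Whatever adheres to a target tends to be scored as the target. People selecting antibody-like binders on cultured cells meet this when they recover binders to the matrix those cells deposit.

Your adherent material is the maternal layer touching invasive trophoblast. Its RNA would add false maternal calls, and your motifs might then describe uterine regulation. Whole decidua probably dilutes this layer too much to represent its specialized genes. They can thus stay undercorrected while the genome-wide ratio looks perfect, and passing your filters neither makes contamination unlikely nor establishes trophoblast bias.

Add two stages before the motif search. Locate each novel maternal candidate by in situ hybridization or spatial single-cell data, remembering that both sides may express it. Then test its allelic ratio in cultured trophoblast or cells of verified fetal genotype. Keep it off the list until that test shows a bias.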